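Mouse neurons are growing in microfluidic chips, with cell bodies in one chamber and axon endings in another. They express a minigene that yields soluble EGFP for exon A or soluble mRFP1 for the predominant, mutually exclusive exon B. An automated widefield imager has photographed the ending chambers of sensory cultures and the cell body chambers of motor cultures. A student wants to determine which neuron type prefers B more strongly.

Question 1. Most people would first compare red/green between the two image sets. Why does that fall short?

Answer. Neuron type and compartment change together. Although splicing happens in the nucleus, soluble reporter products need not have one ratio throughout a cell. In larval fly motor neurons, terminals can favor the dominant exon more strongly than somata do. The sensory cultures could therefore appear more biased even if splicing were identical. The evidence comes from one gene and supplies no conversion factor. The essential remedy is to photograph both chambers for both types and compare only like compartments.

Question 2. How should the student convert brightness into a reporter ratio?

Answer. She should build a partner construct with the colors exchanged. The upstream fluorophore must be free of stop codons when read out of frame, as EGFP and mRFP1 are and TagRFP-T is not. She then images both constructs at fixed settings, avoiding mRFP1 aggregates. In each compartment, R1 is red/green with B red, and R2 is green/red with B green. Detection bias multiplies one and divides the other, so sqrt(R1 × R2) gives molar B:A. Red's relative efficiency is sqrt(R1/R2), which she should check for stability across neuron types.

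Question 3. How can she test a difference between chambers, and what would it mean?

Answer. For each construct, she calculates D = log2[(B/A in endings)/(B/A in cell bodies)] and tests it two-sided, using cultures from separate animals as replicates. Matching signs point to the exon, and opposite signs point to color. Averaging the two values estimates the color-independent shift, while halving their difference estimates the color effect. She should also label more sparsely and vary the background estimate, because stray light can distort both constructs alike. A surviving shift would not establish local translation. Native proportions and isoform locations require endogenous RNA measurements or isoform-specific tags.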